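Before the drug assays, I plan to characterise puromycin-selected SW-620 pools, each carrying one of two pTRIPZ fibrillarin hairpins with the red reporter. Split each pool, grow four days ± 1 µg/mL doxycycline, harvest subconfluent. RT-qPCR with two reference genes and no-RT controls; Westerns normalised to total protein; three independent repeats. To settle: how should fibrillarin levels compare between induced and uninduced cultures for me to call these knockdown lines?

Let's draw the chain first. Doxycycline switches on a transcript carrying both the red reporter and the hairpin, fibrillarin mRNA falls, and the existing protein disappears through turnover and cell division. Four days gives SW-620 roughly three or four doublings, so even a stable nucleolar protein should be substantially diluted. If depletion slows growth, protein may lag behind mRNA. Red cells tell us that induction worked, but the Western has to establish knockdown.

Could doxycycline, or the burden of expressing any hairpin and reporter, lower fibrillarin by itself? Doxycycline can impair mitochondrial translation and slow growth, and ribosome biogenesis follows growth. To fool us, though, that would have to roughly halve fibrillarin relative to total protein and cut its mRNA severalfold against two reference genes. That is unlikely at 1 µg/mL in subconfluent cultures. A non-targeting pool ± doxycycline will be useful in the drug assays, where modest metabolic changes matter more.

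We might also underestimate knockdown because puromycin selects for the vector, not for strong induction. If a fifth of the cells fail to induce and the rest lose 90%, we measure a 72% loss. So a mostly red pool will still give us a clear result.

We should therefore see lower fibrillarin in each induced culture than in its own uninduced partner, for both hairpins and across all three repeats. As working criteria, we can ask for about 70% or more loss of mRNA, roughly 1.7 cycles or more after normalisation, and at least 50% loss of protein, preferably 70% or more. The hairpins needn't be equally strong, and the band needn't vanish. If both pools meet those criteria, we can call them inducible fibrillarin knockdown lines and go on to the drug assays.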